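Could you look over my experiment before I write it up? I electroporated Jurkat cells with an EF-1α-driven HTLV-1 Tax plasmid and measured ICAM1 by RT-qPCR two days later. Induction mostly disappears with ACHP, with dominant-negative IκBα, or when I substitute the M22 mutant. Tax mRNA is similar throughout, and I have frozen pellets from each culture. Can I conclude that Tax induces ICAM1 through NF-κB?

Not yet. NF-κB stabilizes Tax protein in T cells, so all three interventions can deplete it, even with EF-1α and steady mRNA. Labs disagree on this, so check your pellets by linear-range western blot.

If Tax fell, titrate wild-type plasmid downward in uninhibited cells, keeping total DNA constant, and plot ICAM1 induction against Tax protein. For each intervention, calculate (observed fold change − 1)/(expected fold change at that Tax level − 1). Near one, Tax loss could explain your result. Well below one supports an additional NF-κB role. Near-baseline expected induction is uninformative.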